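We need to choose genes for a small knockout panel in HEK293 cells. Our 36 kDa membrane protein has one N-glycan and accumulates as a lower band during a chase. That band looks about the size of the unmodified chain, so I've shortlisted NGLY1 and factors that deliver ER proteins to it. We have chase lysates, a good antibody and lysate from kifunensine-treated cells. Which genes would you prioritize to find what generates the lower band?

Hold the order until you know whether that band is free of sugar. Your shortlist assumes removal of the whole glycan, but extensive trimming or cleavage down to one GlcNAc would put it in nearly the same place and implicate different enzymes.

The kifunensine lysate contains high-mannose protein from which you can make the necessary references. Denature it, using 1% SDS at room temperature if heat causes aggregation. Reserve a third, digest a third fully with Endo H, and digest the remainder fully with PNGase F after adding nonionic detergent to relieve SDS inhibition.

Blot the digests directly alongside each other, with the reserved sample on the outside of Endo H and the chase sample on the outside of PNGase F. Keep all bands slim and similar in strength. Endo H should lower the band clearly, yet its product can remain just above the PNGase F product. Its leftover GlcNAc weighs only 0.2 kDa, but effects on SDS binding or shape can make it detectable. Confirm that spacing in another run, since there is little evidence on how widely it occurs and it is your test of whether the gel resolves one sugar.

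In parallel, treat some chase lysate with PNGase F. Then choose the panel as follows.

- If the references separate and your band matches PNGase F, keep NGLY1 near the top. This is supportive evidence only, and the aspartate created by deglycosylation may itself influence position.
- If your band lies slightly higher, broaden the panel to ENGASE and trimming glycosidases. If PNGase F lowers it, residual N-glycan is confirmed and trimming becomes the stronger lead.
- If the references overlap, exclude neither group on band position.

Do not count failure to shift as evidence for NGLY1. A one-GlcNAc stub resists PNGase F, and other small changes may be invisible. Mass spectrometry can identify what remains before you commit to making cell lines.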